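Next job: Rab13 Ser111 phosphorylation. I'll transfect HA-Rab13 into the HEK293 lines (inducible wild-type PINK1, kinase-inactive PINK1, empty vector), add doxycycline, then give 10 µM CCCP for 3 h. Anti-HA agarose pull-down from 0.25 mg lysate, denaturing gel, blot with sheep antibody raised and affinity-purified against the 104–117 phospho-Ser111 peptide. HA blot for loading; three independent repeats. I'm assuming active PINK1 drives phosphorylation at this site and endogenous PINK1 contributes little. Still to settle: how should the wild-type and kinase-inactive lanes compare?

I'll start with what CCCP does: it depolarises mitochondria, letting full-length PINK1 accumulate on the outer membrane. Three hours at 10 µM should be ample. Both induced proteins should accumulate, but only the wild type can signal, so on the stated assumption only that line should phosphorylate much Rab13 at Ser111.

Could the antibody hide the difference by binding unphosphorylated Rab13? The pull-down concentrates that protein, and if only about 1% were phosphorylated, I'd need roughly hundredfold selectivity just for the specific signal to equal background. But affinity-purified phosphopeptide antibodies generally discriminate well, and denaturation exposes the linear epitope they were raised against. Residual binding would also track HA loading in every line, so it couldn't create a wild-type-specific increase. Adding unphosphorylated peptide to the antibody incubation should suppress it if needed.

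What about other phosphosites? Rab8A and Rab8B have related sequences, but the HA pull-down should leave them largely behind. Another site on Rab13 would have to both resemble this peptide and respond to PINK1, which seems unlikely. An S111A construct would confirm the assignment, though I don't need it to make the prediction.

I expect a clear phospho-Ser111 band at roughly 25 kDa in the CCCP-treated wild-type lane, and little or none in the kinase-inactive lane, which should resemble empty vector at comparable HA loading. A faint residual band could reflect endogenous PINK1 or antibody background. That pattern would show dependence on PINK1 kinase activity, without establishing that PINK1 phosphorylates Rab13 directly.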